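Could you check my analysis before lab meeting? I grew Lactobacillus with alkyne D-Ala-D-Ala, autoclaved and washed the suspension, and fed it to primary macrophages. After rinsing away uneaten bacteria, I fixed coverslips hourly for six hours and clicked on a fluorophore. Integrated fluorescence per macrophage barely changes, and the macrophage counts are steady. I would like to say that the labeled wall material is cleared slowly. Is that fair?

Yes, that is fair, and the time course you have is the right experiment.

A flat signal can mislead when living intracellular bacteria keep building wall from probe that survived the wash. New labeling then offsets loss, and you need a chase with incorporation blocked to see the turnover. Your bacteria were autoclaved before the macrophages met them. They cannot incorporate anything, so a synthesis inhibitor would have nothing to stop.

Subtract the background measured in macrophages fed unlabeled bacteria, normalize integrated fluorescence per cell to the first time point, and plot each independent experiment. Put a confidence interval on the fraction remaining at six hours. With so little decline, an exponential fit will be poorly constrained, so report that most of the label persists through the observation period. If you need a half-life, extend the same chase until the signal falls substantially.

Word the conclusion as slow clearance of label from killed bacteria, since fluorescence cannot tell intact walls from large fragments that remain in the phagosome.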